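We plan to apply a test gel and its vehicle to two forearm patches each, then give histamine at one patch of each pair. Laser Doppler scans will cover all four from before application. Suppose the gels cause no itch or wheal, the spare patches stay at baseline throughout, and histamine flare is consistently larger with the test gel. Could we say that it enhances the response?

Your mention of itch and wheal raises a familiar question, since indirect signs miss activity that doesn't meet their other requirements, here sensation and leakage. Injected saline, at 100 µl, can produce about 3 cm² of flare, and 1 mg of furosemide can double it with neither sign, mimicking enhancement. Not every lab finds this, so it needs checking when such injections are used.

To be fooled, however, you would have to be relying on those signs. Your spare patches show perfusion directly, on the same instrument over the same period, and it stays flat. So yes, compare the challenged patches within subjects and report that the gel enlarges histamine flare.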